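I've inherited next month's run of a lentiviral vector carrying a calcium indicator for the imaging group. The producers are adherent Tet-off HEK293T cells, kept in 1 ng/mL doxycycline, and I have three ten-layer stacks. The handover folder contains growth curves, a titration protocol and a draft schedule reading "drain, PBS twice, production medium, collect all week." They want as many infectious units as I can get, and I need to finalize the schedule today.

What I need most is a cell layer that lasts the week, so that PBS line worries me. These cells lift easily, and two rinses mean tipping liquid across all ten layers again and again. Washing tends to leave a lower, more erratic total, with that disturbance the likely reason, though perhaps not the only one.

Can I induce without it? The fraction of drug left is the leftover volume divided by leftover plus fresh. If 30 mL stays behind and I add 1,200 mL, I'm at about 0.024 ng/mL, apart from whatever the cells hold. The following day's feed lowers it again. That is enough, so I'm deleting both rinses.

My schedule will be this:

1. On Thursday, I'll seed 20,000 cells/cm² with doxycycline and no poly-L-lysine.
2. On Monday, 96 hours later, I'll empty each stack gently and at once start slowly feeding in 1,200 mL of warm complete medium without doxycycline. That is about 0.19 mL/cm².
3. I'll even out the layers and put the stacks back in the incubator.
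4. On Tuesday, I'll throw away the supernatant and refeed.
5. From Wednesday, I'll harvest and refeed daily until cells come off in quantity.

For each harvest I'll log infectious titer, volume and detached cells. My score for a stack will be titer times volume, added across days and divided by its area. I mustn't judge by the first few titers, since a washed culture can peak impressively and then fade. Nor will I assume that more medium means more vector, as it may only dilute it.

I can't promise a particular improvement, because the support for this practice is slim. If production starts late although the layers look intact, I'll set up replicate small vessels with and without washing and compare their totals.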